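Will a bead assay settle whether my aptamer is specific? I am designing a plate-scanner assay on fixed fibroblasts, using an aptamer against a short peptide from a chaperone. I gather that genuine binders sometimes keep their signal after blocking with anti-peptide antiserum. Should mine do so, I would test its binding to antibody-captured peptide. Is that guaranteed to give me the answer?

No, but it can settle whether the aptamer and antibodies fit on the peptide together. That can happen on only about 15 residues. The known escape from blocking involves a PTEN peptide, rabbit antiserum and fixed mouse cerebellum, so your fibroblasts need their own check.

Use protein A beads loaded from the very antiserum you block with, alongside pre-immune beads. Incubate with or without 3 µM peptide for an hour, wash three times, and repeat the incubation and washes with 1 µM aptamer. Elute and compare copy numbers by real-time PCR.

If enrichment depends on both peptide and immune antibody, the failed block is no reason to discard your probe. If there is none, confirm that the beads captured peptide and leave specificity open.

Even a positive result does not identify what glows in your wells. Competition with a 50-fold molar excess of recombinant chaperone and a pull-down followed by blotting are workable tests of recognition, each with an unrelated aptamer control. A cross-reactive probe can pass both, however. Keep your aptamer, run these assays, and give the most weight to knockout cells if you can obtain them.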